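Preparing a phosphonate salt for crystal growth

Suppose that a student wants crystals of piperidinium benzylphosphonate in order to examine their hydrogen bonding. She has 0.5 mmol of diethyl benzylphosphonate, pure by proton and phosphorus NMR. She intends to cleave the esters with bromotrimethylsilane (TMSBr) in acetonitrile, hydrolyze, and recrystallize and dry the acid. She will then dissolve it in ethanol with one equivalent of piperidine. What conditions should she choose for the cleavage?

Ordinary TMSBr cleavage is the right choice. The deciding question is what will be in the flask while the esters come off. When TMSBr strips both the Boc group and the ethyl esters from an N-Boc piperidinyl phosphonate, unwanted N-alkylation is expected, and 3-mercaptopropyl silica and triethylamine are added to prevent it. Benzylphosphonic acid, however, has no amine or other vulnerable group. The piperidine in this preparation meets only the recrystallized, dried acid, after the cleavage mixture has been removed, so the additives would have nothing to protect.

The student should dissolve the ester in dry acetonitrile under nitrogen, cool it in ice and add excess TMSBr dropwise. She then stirs the solution at room temperature until cleavage is complete, evaporates the volatile material and hydrolyzes the silyl esters with aqueous methanol. Once the acid has been recrystallized and dried, she can combine it with piperidine in ethanol as planned and set the solution aside to crystallize.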